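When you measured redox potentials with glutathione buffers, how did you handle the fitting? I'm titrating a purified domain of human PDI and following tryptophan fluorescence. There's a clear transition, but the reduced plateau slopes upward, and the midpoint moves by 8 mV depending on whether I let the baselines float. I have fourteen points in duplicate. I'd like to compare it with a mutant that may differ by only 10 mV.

I haven't run titrations myself, but I would fit the raw fluorescence of both proteins globally, with separate midpoints and a sloping reduced baseline. Share that slope only if the normalized data support it. Fixing a visibly sloping baseline flat biases the midpoint, and at present you cannot confidently claim 10 mV.

Use fraction reduced = R/(Keq + R), where R = [GSH]²/[GSSG] in molar units, then convert with the Nernst equation using two electrons and −240 mV for glutathione at pH 7 and 25 °C. Report the difference with a profile likelihood interval under both baseline treatments. If both midpoints move together, the difference may be robust.

More plateau data will help most, so add three or four points at each end, reaching about a hundredfold beyond Keq. Subtract matched buffer blanks and run N-acetyltryptophanamide through the same series to reveal quenching or inner filter effects. Measure the GSSG in your GSH stock too, because it distorts the reducing end, and confirm equilibration under nitrogen by reading at two times.

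Run three independent titrations with both proteins side by side in the same buffers. Ten millivolts is about 2.2-fold in Keq, which should then be resolvable. If the difference still depends on the baseline, acid quench and quantify both forms by HPLC or AMS gel shift.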